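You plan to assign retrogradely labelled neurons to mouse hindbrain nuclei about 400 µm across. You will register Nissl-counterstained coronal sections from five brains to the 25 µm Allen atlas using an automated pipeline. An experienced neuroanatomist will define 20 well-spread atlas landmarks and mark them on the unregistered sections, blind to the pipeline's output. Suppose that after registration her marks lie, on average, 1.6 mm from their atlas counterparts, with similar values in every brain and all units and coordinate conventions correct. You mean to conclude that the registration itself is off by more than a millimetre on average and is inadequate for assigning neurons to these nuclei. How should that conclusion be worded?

What has been measured is the distance between an expert's transformed marks and the corresponding atlas points. That distance contains both registration error and her own uncertainty in placing the marks, so the first issue is whether she could account for much of it. On Nissl sections, an experienced anatomist might miss by one or two hundred micrometres, perhaps more along the rostrocaudal axis. Even granting her an average error of 500 µm, always in the direction that inflates the discrepancy, leaves 1.1 mm attributable to registration.

The other routes to a spurious result are no more convincing. She was blind to the output, so it cannot have steered her marks. Units and coordinate conventions are correct, and 25 µm voxels are negligible at this scale. Shrinkage and oblique cutting could contribute, but these are distortions the registration is supposed to correct. One damaged specimen cannot be responsible when all five brains give similar values.

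A mean can conceal regional variation, and it does not show that every nucleus is displaced by 1.6 mm. However, the landmarks are well spread, and the claim concerns the average. For two bad landmarks to produce this result while the other eighteen lay within 200 µm, each would have to miss by about 14 mm, roughly the length of the brain. Nor is the practical judgement marginal. A neuron at the centre of a 400 µm nucleus is only 200 µm from its border, and the discrepancy is eight times that distance.

The conclusion is justified, and I would state it with confidence: "Across five brains, blindly placed expert landmarks lay a mean of 1.6 mm from their atlas counterparts after registration. The registration is therefore off by more than a millimetre on average and is inadequate for assigning neurons to hindbrain nuclei about 400 µm across."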